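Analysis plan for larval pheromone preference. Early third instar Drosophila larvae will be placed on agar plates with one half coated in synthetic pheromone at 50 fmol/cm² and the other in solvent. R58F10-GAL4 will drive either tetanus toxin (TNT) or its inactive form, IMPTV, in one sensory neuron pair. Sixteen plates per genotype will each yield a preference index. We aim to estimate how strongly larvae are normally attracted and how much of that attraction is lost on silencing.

The customary analysis would call the IMPTV mean normal and subtract the TNT mean. Here that understates both normal attraction and the total deficit. With this driver and dilute cue, IMPTV larvae are less attracted than non-expressing larvae, though more attracted than TNT larvae. The shortfall may come from the inactive protein, the driver, the insertion or the genetic background.

We will therefore add sixteen plates of larvae carrying UAS-TNT and the empty attP2 landing site. All three genotypes will be run together, in matched backgrounds, at 50 fmol/cm².

Let B, I and T be the non-expressing, IMPTV and TNT means. Taking the plate as the replicate, we will give 95% confidence intervals for three differences. B − T is the total deficit. B − I is the part that occurs without synaptobrevin cleavage. I − T estimates the further loss from synaptic block, given comparable backgrounds and expression.

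We will report B as normal attraction and I − T as the conservative effect of silencing.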